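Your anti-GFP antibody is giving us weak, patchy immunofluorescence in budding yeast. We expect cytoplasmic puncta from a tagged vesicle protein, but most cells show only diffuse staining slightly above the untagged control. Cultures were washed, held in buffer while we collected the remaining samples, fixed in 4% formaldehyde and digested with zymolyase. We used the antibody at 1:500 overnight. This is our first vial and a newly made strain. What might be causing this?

The likeliest cause is the hold in buffer before fixation. Yeast washed out of glucose lose energy within minutes, and many vesicle coats, adaptors and other peripheral trafficking proteins then disperse into the cytoplasm. The antibody may be correctly reporting a protein that has already moved. Add formaldehyde to 4% directly to each log-phase culture in its growth medium, fix for 30 to 45 minutes, and only then wash. Fixed samples can wait for the others.

The quickest check is to look at GFP in live cells, both in growth medium and after your usual buffer hold. Puncta that fade in buffer confirm this explanation, while puncta that survive point to the staining procedure.

If there are no puncta even in growing cells, check the new strain. Sequence the tag junction and blot for a full-length fusion alongside the untagged parent. The tag may be cleaved, weakly expressed or on the wrong end: Rabs and most SNAREs, for example, need it at the N-terminus.

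If live cells look right but staining stays patchy, uneven digestion is the next suspect. Try zymolyase 100T at about 50 to 100 µg/ml in phosphate buffer with 1.2 M sorbitol and 0.2% mercaptoethanol, sampling after 10, 20 and 30 minutes at 30°C. Stop when most cells look dull grey by phase contrast, permeabilise for five minutes in 0.1% Triton X-100, and block in 1% BSA. Then compare the antibody at 1:100, 1:250 and 1:500, with the untagged control at each dilution. Co-staining for tubulin will show which cells antibodies can enter.

Include an established, bright GFP strain if you can. If it fluoresces and stains for tubulin but not with our antibody, using a working secondary in a red channel, send us the lot number and images so we can investigate the vial. Meanwhile, a 10 to 15 minute fix usually preserves enough GFP to image directly.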